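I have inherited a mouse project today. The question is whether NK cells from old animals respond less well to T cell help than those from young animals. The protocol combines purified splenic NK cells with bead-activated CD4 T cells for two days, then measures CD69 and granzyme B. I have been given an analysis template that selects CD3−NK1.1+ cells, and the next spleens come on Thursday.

What catches my eye is that the template requires NK cells to lack CD3 after two days among activated T cells. Human NK cells can collect CD3 during brief contacts and can also become dim for CD4. A negative gate may then lose a small minority or well over a third. If the missing cells are those that received help, I would understate the response, and unequal losses could pass for an age effect. The evidence is from a few human donors and the activation bias is inferred, so I need to check this in mice.

I will fix NK identity with a dye before the populations meet. First I will check purity, because any T cells present would also be stained. I will start with 5 µM CFSE for 10–15 minutes at room temperature, then quench and wash thoroughly, lowering the dose if viability or spillover is troublesome. No antibody can use FITC.

Each animal's labelled batch will be divided between NK-only and mixed wells. Unlabelled NK cells will reveal dye effects, and unlabelled T cells alone should leave my final gate almost empty.

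At harvest I will separate conjugates with EDTA and pipetting, then stain for viability, NK1.1, CD3, CD4 and both readouts. My denominator everywhere will be live CFSE-positive singlets, with the boundary between labelled and unlabelled cells, provided division has not merged them. NK1.1 will confirm identity in place of human CD56.

CD3-positive and CD4-dim events stay in, but I will inspect them. True NK cells should have single-cell scatter and far less CD4 than T cells, whereas wide pulses with full T cell brightness suggest pairs.

For every mouse I will report f, the fraction the old template excludes, and its error, f × [P(retained) − P(excluded)], where P is the percentage positive. A modest fall in granzyme B can occur in co-culture and need not mean my gate is wrong.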